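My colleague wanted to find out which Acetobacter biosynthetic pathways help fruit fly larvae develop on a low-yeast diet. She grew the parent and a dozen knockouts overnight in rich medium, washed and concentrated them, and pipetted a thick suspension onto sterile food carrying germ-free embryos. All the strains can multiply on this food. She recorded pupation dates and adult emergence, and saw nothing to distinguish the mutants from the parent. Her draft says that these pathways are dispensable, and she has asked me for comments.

The draft's conclusion goes beyond what the vials can show. Fly larvae digest bacteria, and that thick suspension was a ready supply of cells built from rich medium. It may have delivered the nutrients that the mutants could not make on fly food. Heavy inoculation can entirely hide developmental defects in mosquitoes, although the evidence is limited and the feeding explanation is unproven. She needs to check whether flies behave likewise.

I recommend titrating the parent from about 10³ to 10⁸ CFU/mL in a fixed volume, beside germ-free vials. Because the food is solid, she should record plated CFU per vial. She should then repeat all twelve mutants at the smallest dose that reliably supports development, so that almost all bacterial biomass forms on the diet. Her original dose becomes the rescue comparison.

She should also count bacteria in food over time and in washed larvae, including late ones. Delayed or failed development with normal counts would point to metabolism and merit complementation. With low counts, she should try intermediate doses. For now, she can report only that no defect was detected after heavy inoculation.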